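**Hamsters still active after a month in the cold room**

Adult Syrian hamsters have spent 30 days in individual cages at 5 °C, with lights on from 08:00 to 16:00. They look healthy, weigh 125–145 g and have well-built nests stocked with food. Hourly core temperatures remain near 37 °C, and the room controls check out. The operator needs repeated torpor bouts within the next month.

**Likely cause:** The animals have ample food. This species hibernates facultatively, and cold with short days alone takes about three months.

**Before acting:** Restriction in the cold requires explicit approval and preset weight-loss and bout-length limits, because failure to rewarm can kill. Do not use it if spontaneous onset is your subject or underfeeding would distort your measurements.

**Remedy:**

1. Verify at least three weeks of cold exposure, as here. With much less, expect many animals to stop cycling after entry.
2. Bring heavy animals to 115–135 g with individually adjusted meals of about 8–10 g daily. Those exceeding 140 g often respond badly.
3. Empty the caches without destroying the nests.
4. Feed 10 g on the first day, 5 g on the second and 3 g daily subsequently. Leave water available.

**Check:** Torpor should appear in about ten days. Success means repeated spontaneous rewarming on the traces. Inspect breathing for five minutes daily during torpor, and get veterinary help immediately if it is undetectable.

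**Uncertainty:** The evidence is limited and does not settle chow versus sunflower seed. Try one in a few animals, following weight, onset and arousals.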